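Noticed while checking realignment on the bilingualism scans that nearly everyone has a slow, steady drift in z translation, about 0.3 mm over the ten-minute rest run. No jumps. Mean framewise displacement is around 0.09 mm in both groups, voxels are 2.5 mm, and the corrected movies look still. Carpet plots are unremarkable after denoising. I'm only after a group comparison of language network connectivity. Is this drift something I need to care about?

No, you can carry on. A smooth 0.3 mm drift over ten minutes is common, usually from scanner frequency drift as the gradients warm up, sometimes with the head settling into the padding. It's about an eighth of a voxel, and your motion is low and matched between groups.

Realignment corrects the displacement, and the usual steps cover what remains:

- Keep your detrending or high-pass filter (around 0.01 Hz) and motion regression, filtering the regressors the same way as the data.
- Include mean framewise displacement as a covariate in the group model, as you normally would.

There's no reason to censor volumes, exclude anyone or reprocess. Report each group's motion in the methods and go ahead with the language network comparison.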